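Skimming the worm lamin work, I'd have called the partial phosphorylation mutants normal, since detergent removes their lamin from meiotic nuclei as usual. But that lamin fails to move from the nuclear rim inward. Leftover phosphorylation may be enough for one outcome and too little for another, so passing one test proves little.

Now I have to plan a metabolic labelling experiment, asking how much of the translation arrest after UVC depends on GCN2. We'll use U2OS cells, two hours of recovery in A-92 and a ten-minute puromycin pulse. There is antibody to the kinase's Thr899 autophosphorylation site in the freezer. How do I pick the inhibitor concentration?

Here too one activity has several outputs, and the least demanding will look healthy longest. Thr899 could be my detergent test, with phosphorylation of eIF2α as the relocation. A-92 can stop the latter while sparing the former, though residual activity is only a proposed explanation. Dosing until Thr899 disappears could make the drug itself raise phospho-eIF2α, and I might underestimate GCN2's share of the arrest.

The mismatch isn't seen consistently across labs, so I'll check first, using vehicle and doublings from 1.25 to 20 µM, with and without UVC. I'll read phospho-Ser51 over total eIF2α and take the smallest dose that cancels the induction without lifting the drug-only lane, even if Thr899 and some translation arrest persist.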